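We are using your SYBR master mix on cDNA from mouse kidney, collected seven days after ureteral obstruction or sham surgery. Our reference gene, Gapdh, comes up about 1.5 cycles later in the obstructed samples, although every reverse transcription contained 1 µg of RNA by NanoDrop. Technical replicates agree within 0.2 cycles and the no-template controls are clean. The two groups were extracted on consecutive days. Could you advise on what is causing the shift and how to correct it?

The likeliest cause is biological. By day seven, obstructed kidneys have lost tubular cells and gained fibroblasts and leukocytes, so Gapdh can fall per microgram of RNA. However, extraction day is confounded with group, and NanoDrop cannot detect degradation or distinguish DNA from RNA.

Please check RNA integrity, requantify by fluorometry, and run a fivefold cDNA dilution series from each group. A gap that narrows with dilution indicates inhibition, which RNA cleanup should fix. Also test several other references, such as Ppia, Hprt, Tbp and Rplp0. If all shift together, suspect the RNA and re-extract both groups in one batch with DNase treatment.

If the RNA is sound, normalize to the geometric mean of the two or three most stable references. Using Gapdh alone could inflate your fold changes nearly threefold.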